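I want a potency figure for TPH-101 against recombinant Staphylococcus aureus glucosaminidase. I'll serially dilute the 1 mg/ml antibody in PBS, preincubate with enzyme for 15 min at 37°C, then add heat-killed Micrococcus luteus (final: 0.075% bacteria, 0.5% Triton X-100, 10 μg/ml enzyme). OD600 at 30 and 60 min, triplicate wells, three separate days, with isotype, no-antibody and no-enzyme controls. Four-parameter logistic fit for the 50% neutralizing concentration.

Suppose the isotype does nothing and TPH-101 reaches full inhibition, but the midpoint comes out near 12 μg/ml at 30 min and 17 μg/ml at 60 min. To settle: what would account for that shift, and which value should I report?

The direction of the shift fits an endpoint assay running beyond its linear range. The no-antibody wells clear fastest and slow down as substrate is used up, while partly inhibited wells keep going and catch up. A given antibody concentration therefore appears less protective at 60 min, and the midpoint moves upward. A 1.4-fold shift needs no loss of antibody activity. I can check this in the existing data by seeing whether the no-antibody wells lose less OD in the second half hour than in the first.

Could using dead bacteria distort the figure? The quantity I want is inhibition of cell wall hydrolysis, and killed cells supply that substrate without growth confusing the reading. The same suspension is in every well at both times, and the no-enzyme control covers spontaneous clearing. Lysis of living cells is not part of this claim, so the substrate is suitable.

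The enzyme concentration belongs beside the result. At roughly 60 kDa, 10 μg/ml is about 170 nM, while 12 μg/ml IgG supplies about 160 nM binding sites. The midpoint is thus close to a titration of the enzyme and is not an affinity constant.

The shift is best explained by substrate depletion, and the earlier reading is closer to the initial rate. I will report a 50% neutralizing concentration of about 12 μg/ml (80 nM), at 30 min against 10 μg/ml enzyme, with its confidence interval across the three days.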